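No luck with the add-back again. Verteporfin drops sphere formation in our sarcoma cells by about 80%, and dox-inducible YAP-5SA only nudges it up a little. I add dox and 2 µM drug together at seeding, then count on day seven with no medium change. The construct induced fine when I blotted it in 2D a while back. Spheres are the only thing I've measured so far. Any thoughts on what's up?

My best bet is that verteporfin is killing the cells partly independently of YAP. At 2 µM it can cause proteotoxicity and, with even room light, oxidative damage and protein cross-linking, none of which 5SA would rescue. Try 0.25, 0.5, 1 and 2 µM, working in dim light with foil-wrapped plates and no interim microscopy, and look for rescue where inhibition is partial.

Timing also works against you, since the drug acts before 5SA has accumulated and dox can fade over a week. Induce for 48 hours before seeding, then top up dox every two days in a small volume. The construct may also have become silenced or induce poorly in spheres, in which case go back to an early vial or reselect. Finally, 5SA escapes LATS but still needs TEAD, so even on-target verteporfin could block it. A failed rescue therefore can't settle specificity.

Before another seven-day run, seed pre-induced and uninduced cells in suspension, with and without drug. At 24 hours, measure viability, blot for the construct, and run qPCR for CTGF and CYR61. No construct or no target induction with dox alone means an expression or construct problem. If targets stay high while cells die, suspect off-target toxicity. If targets fall despite good expression, the drug is overriding 5SA. Keep the lysates dark too, because verteporfin can cross-link proteins after lysis and make bands disappear.

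If no dose gives a rescue, switch to YAP/TAZ knockdown with a knockdown-resistant 5SA add-back, supported by a TEAD inhibitor such as K-975. Knock them down separately as well as together, since 5SA restores only YAP and your spheres might depend on TAZ, which verteporfin can also inhibit. Should spheres survive good knockdown of both, the verteporfin effect is probably unrelated to either.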